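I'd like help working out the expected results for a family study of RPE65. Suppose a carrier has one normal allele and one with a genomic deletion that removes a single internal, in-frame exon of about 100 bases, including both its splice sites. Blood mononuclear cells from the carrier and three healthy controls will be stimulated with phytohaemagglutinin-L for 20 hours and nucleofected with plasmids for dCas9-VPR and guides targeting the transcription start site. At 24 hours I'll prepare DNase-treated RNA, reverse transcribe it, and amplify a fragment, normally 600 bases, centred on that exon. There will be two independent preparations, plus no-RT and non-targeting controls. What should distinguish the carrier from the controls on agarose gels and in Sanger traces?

dCas9-VPR drives transcription from the endogenous promoter, so both RPE65 alleles should be switched on and their RNAs spliced. On the deleted allele, the exon and both its splice sites are absent, and the flanking exons should join directly. The reading frame is preserved, so unless the new junction happens to create a stop codon, this transcript escapes nonsense-mediated decay.

Blood cells might splice a retinal gene differently from pigment epithelium, but no cell can include an exon that is missing from the DNA. To obscure your comparison, they would have to skip that same exon heavily from normal alleles. There is no particular reason to expect that, and your three controls would reveal it.

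On the gel, controls should give a band at 600 bp, while the carrier should give bands at 600 and about 500 bp in both preparations, easily resolved on 2% agarose. Intensities should be broadly similar, although PCR may favour the shorter product, and a faint, slower heteroduplex band may appear. No-RT lanes should be empty and non-targeting lanes empty or very faint.

Control Sanger traces should read cleanly through the exon. The carrier's unseparated product should read cleanly up to the exon boundary, roughly 250 bases from either end, then become two superimposed sequences offset by the exon's length. Sequenced separately, the 600 bp band will be normal, and the 500 bp band will show the upstream exon joined directly to the downstream one.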